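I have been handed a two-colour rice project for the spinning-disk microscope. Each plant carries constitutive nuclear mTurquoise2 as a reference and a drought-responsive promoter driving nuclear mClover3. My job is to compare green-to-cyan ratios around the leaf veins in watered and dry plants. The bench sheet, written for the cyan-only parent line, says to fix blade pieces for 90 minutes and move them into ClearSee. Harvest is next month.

The sheet was written for mTurquoise2, but my numerator is mClover3. Ninety minutes protects mTurquoise2 through ClearSee, as it does mKOκ and tdTomato, while mClover3 can fade. I could get handsome cyan nuclei and falsely low ratios. Normalising cannot cancel a loss that affects only one protein, and a different microscope cannot restore it.

So I must prepare for the more demanding protein, with scraping plus three hours of fixation. I will pass a razor over the wet adaxial face two or three times, then immediately cut 5 mm pieces into fresh 4% formaldehyde with 0.1% Silwet L-77, since this promoter might respond to wounding. They will stay under vacuum at room temperature, with five initial release cycles and another every 15 minutes. Then come two one-minute PBS rinses and clearing.

Would mNeonGreen be easier? No, neither scraping nor overnight fixation keeps enough of it.

I have no figure for retention, so before harvest I will compare both channels in live scraped, freshly fixed and cleared pieces of one positive leaf, matching depth and settings, with wild type for background.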